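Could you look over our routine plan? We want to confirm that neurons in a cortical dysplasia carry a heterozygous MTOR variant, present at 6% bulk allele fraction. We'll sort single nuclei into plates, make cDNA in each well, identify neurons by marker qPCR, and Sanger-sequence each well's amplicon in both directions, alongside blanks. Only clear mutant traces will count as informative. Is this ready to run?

Most people would worry about allele dropout, but you draw no conclusions from reference-only wells.

Your search for scarce positives does resemble those in which mistakes on the abundant negatives inflate the count. With pooled 10x cDNA and nanopore reads, too many nuclei can be called mutant, possibly because chimeras or misread tags give molecules the wrong owner. There, carrier types need molecules corroborated by short reads.

Such misassignment needs material from different nuclei to be mixed and then traced back by tags. Yours stays separate from sorting through sequencing, so there is no shared amplification and no barcode to misread. Run the plates as planned, and score the mutant traces in your identified neurons.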